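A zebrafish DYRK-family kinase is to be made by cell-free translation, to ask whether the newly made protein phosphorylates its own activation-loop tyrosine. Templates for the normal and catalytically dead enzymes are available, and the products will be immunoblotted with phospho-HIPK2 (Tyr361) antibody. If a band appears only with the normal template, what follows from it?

Begin with what can contribute to a lane:

Signal = background + T + O.

Here T comes from the target phosphotyrosine and O from any other autophosphorylated sites the antibody binds. A dead enzyme loses both terms, so normal minus dead gives T + O. Nothing in that difference shows that O is zero.

Off-site signal does occur: this antibody detects truncated rat DYRK1A made in bacteria even when its target, Tyr321, is changed to phenylalanine. That is not established for a fish kinase or cell-free translation, so specificity needs checking here.

To set T to zero, translate the corresponding phenylalanine mutant in the same system and blot equal amounts of all three proteins. The new lane contains background + O′, the mutant's own off-site signal. Since the mutation might redirect phosphorylation, O′ cannot be substituted for O to solve for T.

If that lane exceeds background, treat the antibody as not site-specific. If it falls to background and the mutant still autophosphorylates elsewhere, specificity is supported. Until you have that second outcome, record the band as tyrosine autophosphorylation.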